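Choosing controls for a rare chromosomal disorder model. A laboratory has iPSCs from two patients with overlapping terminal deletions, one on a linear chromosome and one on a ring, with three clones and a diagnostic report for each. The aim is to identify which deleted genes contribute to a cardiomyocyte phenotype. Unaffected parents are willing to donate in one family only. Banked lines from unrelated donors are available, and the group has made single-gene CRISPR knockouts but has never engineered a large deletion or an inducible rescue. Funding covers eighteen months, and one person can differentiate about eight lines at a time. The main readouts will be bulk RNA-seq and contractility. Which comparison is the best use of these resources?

I would compare heterozygous candidate knockouts with unedited sister clones in one healthy line, which tests individual genes using your existing skills.

- Spend six months comparing two early-passage clones per patient, both parents and two unrelated donors across three differentiations. Karyotype and SNP array first, because rings can be lost, rearranged or replaced through uniparental disomy.
- Array each ring clone again from every RNA harvest, since dosage can depart from the diagnostic report even when every metaphase shows a ring. Exclude altered samples or model their measured copy number.
- Using the confirmed breakpoints, shortlist three genes in the overlap by reduced cardiomyocyte expression and predicted haploinsufficiency.
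- Use the remaining year to make and test two clones per knockout plus two mock-edited controls, again eight lines per batch.

Analyse patient data by donor, since clones are not independent, and match cardiomyocyte purity. If the patients differ, prioritise the linear deletion. If no knockout reproduces the phenotype, combine candidates before attempting a large deletion or inducible rescue.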